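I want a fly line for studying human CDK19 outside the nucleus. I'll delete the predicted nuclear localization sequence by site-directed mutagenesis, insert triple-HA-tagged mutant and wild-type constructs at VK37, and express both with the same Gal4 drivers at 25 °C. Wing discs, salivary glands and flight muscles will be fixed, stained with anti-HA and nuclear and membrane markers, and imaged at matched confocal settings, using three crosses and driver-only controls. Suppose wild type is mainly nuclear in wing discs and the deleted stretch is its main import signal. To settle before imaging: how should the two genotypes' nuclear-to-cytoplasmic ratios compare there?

The mutant should have the lower nuclear-to-cytoplasmic ratio, since it lacks its main import signal and, at roughly 60 kDa, will diffuse through nuclear pores only slowly. Could the triple HA tag upset this by altering folding or binding? It would have to disable normal import or provide another way in. But tagged wild type is mainly nuclear, so import works, and this small, acidic tag does not resemble an import signal. Both constructs also share the tag, landing site and drivers. The expectation holds: wild type will be concentrated in wing disc nuclei, while the mutant will shift towards the cytoplasm, giving a clearly lower ratio even if some nuclear signal remains.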